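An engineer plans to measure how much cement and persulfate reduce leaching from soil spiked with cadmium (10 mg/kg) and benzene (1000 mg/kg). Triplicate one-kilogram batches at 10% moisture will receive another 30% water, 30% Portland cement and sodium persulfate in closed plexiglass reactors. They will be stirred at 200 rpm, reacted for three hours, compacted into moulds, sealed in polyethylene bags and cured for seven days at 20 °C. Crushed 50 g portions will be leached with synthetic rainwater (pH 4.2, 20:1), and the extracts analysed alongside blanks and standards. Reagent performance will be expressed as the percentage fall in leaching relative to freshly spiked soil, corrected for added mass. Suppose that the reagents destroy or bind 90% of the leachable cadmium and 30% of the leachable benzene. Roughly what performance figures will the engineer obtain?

Let's follow a benzene molecule that escapes the reagents. We stir it in a slurry warmed by hydrating cement, encouraging it into the headspace, which vents when we open the reactor. If it stays, it faces open-air moulding, then seven days behind polyethylene, which benzene readily permeates. Finally, we crush its surroundings and give it another exit. Its counterpart in freshly spiked soil skips all of this.

Is that enough to matter? Losing just half the remaining benzene turns a true 30% into an apparent 65%. With such a volatile compound, losses of roughly 80–95% are plausible, leaving only 4–14% of the original leaching. Blanks, standards and the mass correction won't reveal this.

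A cadmium ion cannot evaporate. Wetting and ageing may strengthen its sorption, but even halving the remaining leachable fraction only moves us from 90% to 95%.

So we should expect about 90% or slightly more for cadmium, and very roughly 85–95% for benzene, far above the true 30% because evaporation is credited to the reagents. We need a reagent-free control taken through identical handling, ideally at matched temperature, with vapour-tight curing, minimal exposure during crushing and zero-headspace extraction.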